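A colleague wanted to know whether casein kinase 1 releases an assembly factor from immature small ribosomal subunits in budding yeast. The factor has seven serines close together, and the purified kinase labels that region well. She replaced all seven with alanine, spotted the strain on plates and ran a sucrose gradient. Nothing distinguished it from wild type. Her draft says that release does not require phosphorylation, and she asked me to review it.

Most people would start by removing all seven serines, but a healthy strain cannot establish her conclusion. If some also help binding, the mutant may drop off unphosphorylated, erasing a defect that fewer substitutions would expose. She should mutate just the conserved serines spaced three apart, add overlapping pairs of those, and compare growth and gradients beside the full mutant and wild type. Whichever stays most bound deserves the follow-up. Such masking rests on one protein, with looser binding only inferred, so she should also check whether less salt extracts her full mutant.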